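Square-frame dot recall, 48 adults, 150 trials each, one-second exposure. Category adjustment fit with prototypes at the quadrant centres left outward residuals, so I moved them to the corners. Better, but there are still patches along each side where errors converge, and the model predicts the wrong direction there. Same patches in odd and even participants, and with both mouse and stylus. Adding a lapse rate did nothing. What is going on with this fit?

Most likely the square has more attractors than your model allows. Moving the prototypes to the corners kept the assumption that there are four. Every point in a quadrant is still pulled towards one place, so convergence along the sides is impossible to fit. People probably use the edges as landmarks as well as the corners. Replication across participants and devices argues against noise or motor error, and lapses cannot create local convergence.

First smooth the raw error vectors from your 7,200 trials, folding over the square's symmetries if the unfolded map permits. Then add side prototypes, with symmetry-tied positions and their own weight, and compare fits on held-out participants. If the patches vanish, that is an adequate description, though the count is still one you imposed.

The next candidate is precision that varies with location. Finer encoding near landmarks can itself produce bias, as in efficient coding models. Look for reduced scatter at the patches, ideally confirmed with a same/different displacement task, since attraction also compresses responses. If sensitivity peaks there, model the varying precision.

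Also split errors into components parallel and perpendicular to each side. Purely perpendicular convergence suggests an attracting ridge along the edge, or responses being confined to the frame, and needs a boundary term. Convergence along the side supports a separate attractor.

If no model fits, or you want the number and shape of the attractors, run serial reproduction. Start about 500 chains at random positions and pass each response on as the next person's target for about 20 steps, or until the distribution settles. Shared biases accumulate, revealing attractors without your specifying their number. Count only peaks that survive splitting the chains in half and varying the smoothing, and report your exposure, since briefer viewing can simplify the map.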